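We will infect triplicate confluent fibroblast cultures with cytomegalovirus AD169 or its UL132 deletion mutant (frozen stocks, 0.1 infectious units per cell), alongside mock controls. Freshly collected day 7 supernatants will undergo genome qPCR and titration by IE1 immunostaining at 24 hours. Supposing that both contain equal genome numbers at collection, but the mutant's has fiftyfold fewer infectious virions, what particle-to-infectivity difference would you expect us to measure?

Let's write the ratio as genomes divided by infectious units. If both supernatants contain G genomes, and the parent has I infectious units, we get G/I for the parent and G/(I/50) for the mutant. Now we ask whether anything between collection and readout would distort that factor of fifty.

UL132 is an envelope glycoprotein, so we might worry that virions lacking it are more fragile. But we are titrating fresh supernatants, so the measured samples never go through a freeze and thaw. Freezing the starting stocks could affect the input, and decay in the warm culture could affect what survives to day 7, but both are already included in the fiftyfold difference at collection. That leaves bench handling and adsorption. To turn fiftyfold into a hundredfold, the mutant would have to lose an extra half of its infectivity relative to the parent in roughly an hour or two. We have no particular reason to expect decay that fast, so a small shift is much more plausible.

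Next we check what the assays count. IE1 staining at 24 hours scores cells that were entered and began viral gene expression, well before progeny can spread, so the mutant's defect in producing infectious virus is not counted a second time. The qPCR can include free viral DNA as well as packaged genomes, which makes it a proxy for particles. That matters if we want an absolute virion count, but we have stipulated equal genome totals, so it does not change the ratio we will measure.

We should therefore expect the mutant's particle-to-infectivity ratio, measured as genomes per infectious unit, to be about fiftyfold higher than that of AD169, or about 1.7 log10. We would see similar qPCR values and a mutant IE1 titre about 2% of the parent's, with the mocks at background.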